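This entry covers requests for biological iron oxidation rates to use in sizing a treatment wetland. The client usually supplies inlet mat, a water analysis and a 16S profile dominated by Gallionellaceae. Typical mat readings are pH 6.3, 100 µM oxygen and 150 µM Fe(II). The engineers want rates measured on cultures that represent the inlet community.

1. Prepare liquid medium with the inlet's major ions, because rates depend on which organisms you enrich.
2. Slant an FeS plug over plain agarose, leaving an uncovered shelf. Cells sink with their oxides and would otherwise land on nearly oxygen-free FeS.
3. Start with an air headspace, because oxygen dwindles with depth.
4. Confirm inlet oxygen and Fe(II) levels at the shelf in blanks, since cells will live there. Adjust plug size or liquid depth as needed.
5. Compare cultures with the inlet profile before measuring rates, because this lightly tested design can miss dominant lineages.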